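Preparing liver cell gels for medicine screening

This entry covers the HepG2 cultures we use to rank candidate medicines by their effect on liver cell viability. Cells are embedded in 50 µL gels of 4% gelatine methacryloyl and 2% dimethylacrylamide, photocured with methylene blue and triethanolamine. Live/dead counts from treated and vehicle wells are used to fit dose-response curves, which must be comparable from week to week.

1. **Keep gels at 4 °C throughout curing and washing.** Newly set gels can retain most of their dimethylacrylamide as free monomer, which is much more damaging when warm. Fast work and warm rinses leave injury that can distort drug rankings.
2. **Cast just-harvested cells in cool ink on a fixed timetable.** Waiting harms cells, and time spent chilled can increase final stiffness. Measure stiffness when adopting this procedure.
3. **Begin with ten minutes of 625 nm light at 44 mW/cm².** The reaction runs slower cold, so make sure a blank does not melt during an hour at 37 °C.
4. **Wash twice in 3 mL of cold medium, ten minutes each, then refeed and warm.** This draws monomer out while cells are least susceptible.
5. **Validate untreated gels on days 0, 1 and 7 before choosing a dosing day.** Delayed encapsulation deaths could otherwise be blamed on a medicine.
6. **Include cold-only cells and room-temperature gels in the first run.** The procedure rests on limited fibroblast work, so HepG2 tolerance and benefit need confirming.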